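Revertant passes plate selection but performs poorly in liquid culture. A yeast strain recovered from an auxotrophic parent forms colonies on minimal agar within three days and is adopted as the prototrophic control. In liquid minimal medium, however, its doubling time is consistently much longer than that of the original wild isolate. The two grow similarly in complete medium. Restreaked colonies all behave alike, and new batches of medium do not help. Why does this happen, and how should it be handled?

The strain is most likely a partial revertant or carries a suppressor mutation, so it makes the missing nutrient too slowly. Three days on agar hides a rate defect that liquid culture exposes, and complete medium bypasses it. Such strains are called bradytrophs. Pichia X-33 is one, with a partly defective His4 despite its wild-type label.

Compare your strain with the wild isolate in minimal medium with and without the nutrient its parent required. Full rescue confirms that this pathway is limiting, and sequencing the gene will distinguish an imperfect reversion from a suppressor elsewhere. No rescue points to another mutation inherited from the parent, particularly if the supplemented parent is also slow.

Either way, use the wild isolate as the prototrophic control. If a matched background is essential, repair the parent's locus with the wild-type allele and verify its growth in liquid. Recheck any results normalized to the revertant.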